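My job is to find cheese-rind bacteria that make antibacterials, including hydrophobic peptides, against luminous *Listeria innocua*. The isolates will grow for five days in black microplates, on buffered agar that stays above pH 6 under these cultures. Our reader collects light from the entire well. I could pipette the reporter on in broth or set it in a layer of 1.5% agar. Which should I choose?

Most people would worry about acid putting the light out, but the buffering disposes of that.

What concerns me more is that one option fixes the targets inside a matrix and leaves the inhibitor to find them. Any that it can't get to will pass for insensitive. I remember this from transporter chemistry, where a reagent that must enter a cell seems a feeble inhibitor until enough detergent opens the membrane.

My barrier would be the gel. In screens against *Staphylococcus aureus*, it can leave a shining collar of live cells around a dead centre, probably because hydrophobic compounds don't spread far enough. A reader like mine adds that light in, and a good producer looks ordinary. I don't know that *Listeria* and these peptides will behave that way, but if they do, I'll throw away the very isolates I want.

So I'll use broth, starting with 100 µL per well at 5 × 10⁵ CFU/mL. First I'll try known producers and nonproducers both ways, image for collars, and judge the formats by correct calls rather than brightness. I'll read after 24 and 48 humid hours at 30°C. Rind bacteria may dim the reporter just by competing for food, so I'll count only wells at or below the reporter-free blank mean plus four standard deviations.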